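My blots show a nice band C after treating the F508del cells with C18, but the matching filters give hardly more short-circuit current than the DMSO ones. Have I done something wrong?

Probably not. Band C shows that F508del has passed through the Golgi, but the rescued protein still opens poorly and is unstable at the surface. C18 alone often gives only a small current, so my best bet is that you need a potentiator.

On your next C18 and DMSO filters, add 100 µM apical amiloride, 10 µM forskolin, 1 µM ivacaftor (or 50 µM genistein), then 10 to 20 µM CFTRinh-172, letting each response settle. Include a wild-type filter and compare the inhibitor-sensitive currents. That run and a look at your bath recipe should separate the main possibilities:

1. The channels are there but barely opening. A clear gap between C18 and DMSO after the potentiator confirms this. Add ivacaftor acutely, because prolonged exposure can destabilize corrected F508del.

2. There is too little driving force. Suspect this if wild-type current is also small, particularly in FRT or CFBE cells. Replace most of the apical NaCl with sodium gluconate, raising calcium to about 4 mM because gluconate binds it. If wild-type stays flat, check the forskolin and electrodes.

3. The monolayers are leaky or immature. Look for resistance below your usual range, or under roughly 200 Ω·cm² after subtracting the blank. Give them longer in culture and check for edge damage on mounting.

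4. The bath lacks phosphate, as many HEPES salines do. This can lower corrected F508del current while wild-type looks normal. If yours has none, try sister filters with 1.24 mM K2HPO4 plus 2.4 mM KH2PO4 on both sides, keeping apical sodium, which the effect needs. Reduce KCl to match potassium, set pH to 7.4 at 37 °C and check for precipitate.

5. Too little rescued protein is at the surface. This fits if wild-type works, the bath is right and the filters are tight, but potentiation barely helps. Treat with 3 to 6 µM C18 for 24 to 48 hours, refresh it daily, and record promptly, since rescue fades over hours after washout.

It's worth lysing the actual filters after recording and blotting them beside a wild-type dilution series. A handsome band C can turn out to be only a few percent of normal.

If the current is still marginal, try 3 µM each of tezacaftor and elexacaftor for 24 hours. A strong response would show that your assay works and C18 is simply too weak in these cells.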